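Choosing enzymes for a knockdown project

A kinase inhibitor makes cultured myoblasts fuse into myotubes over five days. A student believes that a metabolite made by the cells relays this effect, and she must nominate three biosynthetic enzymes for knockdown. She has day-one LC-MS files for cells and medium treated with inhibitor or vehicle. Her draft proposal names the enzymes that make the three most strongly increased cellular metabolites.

Question 1. Why might these be the wrong enzymes?

Answer. The enzyme list is only as good as the metabolite list. Inhibitors change many metabolites that play no part in fusion, and size does not identify the relevant ones. Her rule also discards any messenger that falls inside cells because it is exported. Consulting the medium table may not rescue it, since dilution can leave its peak below the software's threshold.

Question 2. How should she choose the metabolites?

Answer. Above all, she needs a related inhibitor that reaches the kinase but is confirmed not to promote fusion. She should run a small targeted follow-up on cells and medium, covering baseline, vehicle and both inhibitors together. A pilot expression time course should place sampling before fusion.

She then drops medium ingredients and changes also seen with vehicle, keeping significant movements both up and down. Using ANOVA and Tukey's test, she puts first those where her inhibitor differs from both controls and the inactive one resembles vehicle. Remaining differences between inhibitors go next, ahead of shared effects. Finally, she integrates all candidates in the raw medium files by mass and retention time, without a threshold. She promotes those rising there, including any depleted in cells, and rejects none for being undetectable.

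Question 3. What must she establish before naming enzymes?

Answer. She should add the exact top molecules over a dose range and score fusion and viability, saving class representatives for lower ranks. Testing structural neighbors and breakdown products clarifies which molecule acts. The approach rests on slight evidence, and many decreases mean only consumption or reduced synthesis. She should therefore exclude leakage from damaged cells, measure the proposed enzyme and trace labeled precursors into the hit. Each building block needs labeling because an abundant unlabeled pool can conceal one tracer. Enzymes that make confirmed hits become her nominations.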